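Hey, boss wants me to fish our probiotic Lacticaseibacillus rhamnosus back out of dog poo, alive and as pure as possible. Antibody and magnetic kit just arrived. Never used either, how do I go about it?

Use the beads to enrich, then plate and pick colonies, because beads alone won't get faeces pure. First check that the kit matches your antibody's host species or tag, and practise on the probiotic alone and spiked into poo from an undosed dog.

Mix 1 g of fresh poo into 9 ml cold PBS, vortex well, spin at 300 g for two minutes and pass the supernatant through a 40 micrometre strainer. Pellet 1 ml at 8,000 g for five minutes, wash, and resuspend in 1 ml PBS with 0.5% BSA. Keep your buffers free of azide.

Add about 5 micrograms of antibody and rotate for 30 minutes in the cold. Wash twice, add the kit's recommended amount of beads and rotate for another 20 minutes. Leave on the magnet for three minutes, remove the liquid and wash three times, resuspending off the magnet. If it's a column kit, follow its loading and elution steps instead.

There's no need to detach the beads. Plate dilutions on MRS with 20 to 50 micrograms per ml vancomycin, which L. rhamnosus naturally resists, and incubate anaerobically at 37 °C for two to three days. Restreak several colonies twice and confirm by strain-specific PCR, since dogs carry their own resistant lactobacilli.

Other bacteria can ride along stuck to your cells, even with a specific antibody. If they crowd your plates, try cutting their protein attachments next time: after bead binding, wash in PBS and incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C before the magnet or column. Compare live recovery with an untreated half, since your antigen may be trypsin-sensitive.

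Plate some untreated slurry too. If the dog is shedding plenty, you may not need the beads at all.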